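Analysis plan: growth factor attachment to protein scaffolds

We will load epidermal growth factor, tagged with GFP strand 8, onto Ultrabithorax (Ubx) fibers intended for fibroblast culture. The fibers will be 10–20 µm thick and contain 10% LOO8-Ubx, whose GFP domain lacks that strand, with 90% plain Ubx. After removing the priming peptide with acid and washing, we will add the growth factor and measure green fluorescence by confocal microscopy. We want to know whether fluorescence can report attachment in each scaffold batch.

All scaffolds will be stripped and washed in 1.25 M NaCl. At a routine 0.3–0.5 M, fresh peptide restores no significant fluorescence, so a useful tag could be wrongly rejected. The working range is 1.0–1.25 M, and at 1.5 M the background matches the signal.

We will strip for 10 minutes in 0.1 M glycine-HCl at pH 2.0 and wash three times, for 10 minutes each, in phosphate at pH 8.0. Fibers from each batch will then receive tagged growth factor, 120 µM free peptide, or no peptide, overnight at 25°C in phosphate with 0.5 M NaCl. The outcome will be mean intensity relative to the no-peptide fibers at identical microscope settings. Free peptide should give signal-to-noise near 3.

Is this preparation certain to work for our cargo? No. It restores one round of response to concentrated free peptide, but a whole tagged protein, especially at a lower concentration, may behave differently. We will therefore interpret only batches that respond to free peptide, and report attachment only where the growth factor also lifts fluorescence above the no-peptide control.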